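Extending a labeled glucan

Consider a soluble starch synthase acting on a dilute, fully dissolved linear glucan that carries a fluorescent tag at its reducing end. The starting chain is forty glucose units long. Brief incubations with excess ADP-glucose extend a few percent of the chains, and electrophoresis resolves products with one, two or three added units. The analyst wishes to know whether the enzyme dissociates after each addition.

Acceptor length complicates this analysis when a small oligosaccharide grows across a threshold in rate or mechanism, as can happen near eight units with granule-bound starch synthase. A forty-unit chain already extends far beyond the active site, so it and its slightly longer products present essentially the same end. The usual equal-rate treatment is appropriate. At low fractional conversion x, dissociation after every addition leaves about x/2 of the products multiply extended. Plot that fraction against x. A line through the origin supports dissociation on this glucan, while a positive intercept supports processivity.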